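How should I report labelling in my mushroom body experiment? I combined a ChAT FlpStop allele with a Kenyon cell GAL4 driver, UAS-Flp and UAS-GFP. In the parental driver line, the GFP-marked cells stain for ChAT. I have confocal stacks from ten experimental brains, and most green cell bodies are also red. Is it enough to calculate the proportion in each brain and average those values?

Yes, that is enough. A reporter inside an endogenous gene can mislead when the target cells keep that gene silent, as with a Gad1 insertion in cholinergic neurons, which may show no red despite GAL4 and Flp. Your insertion is in ChAT, and your staining shows that these cells express it, so that concern does not apply. Divide double-positive cells by GFP-positive cells for each brain, then report the mean and spread across brains. This gives the usual lower bound on inversion, and you need no extra crosses.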